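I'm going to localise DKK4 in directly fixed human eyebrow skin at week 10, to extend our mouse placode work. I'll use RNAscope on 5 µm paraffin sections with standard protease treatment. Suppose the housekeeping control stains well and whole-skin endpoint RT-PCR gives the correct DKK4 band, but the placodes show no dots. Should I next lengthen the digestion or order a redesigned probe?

Both options assume that there is plenty to detect, and that belief rests on another species and a more sensitive assay. Equivalent structures don't always express the same genes, and amplification can turn a trace of transcript into a convincing band. With only the mouse pattern and your PCR to go on, you could use up scarce tissue trying to repair a correct result.

A blank is what to expect for DKK4 in uncultured human fetal placodes. Why is unknown, as other WNT targets are expressed, and the limited evidence leaves room for trace or transient expression.

Next, stain adjacent sections for EDAR or FGF20 to confirm that you have placodes. Then give your existing probe something to find. Culture fresh human skin on filters at 37°C in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2 for about 20 hours. Include a vehicle control, which should stain weakly. Troubleshoot the probe and stimulation only if the stimulated skin is blank too. If it stains, report native DKK4 as below detection.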